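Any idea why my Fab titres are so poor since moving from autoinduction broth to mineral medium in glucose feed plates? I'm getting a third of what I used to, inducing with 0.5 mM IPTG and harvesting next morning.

My best bet is that the cells are short of carbon. Autoinduction broth is rich, whereas a feed plate may release only a few grams of glucose per litre overnight. Check release in cell-free wells of your own medium, since ammonium can roughly halve it in standard silicone plates. Compare final OD and titre per OD with your old cultures. If titre per OD is similar, you mainly lack biomass, so grow longer before inducing, harvest 24 to 48 h afterwards, or use a faster-releasing plate.

If titre per OD has fallen, suspect the induction. For glucose-limited cells, 0.5 mM IPTG can be much harsher than gradual lactose induction, overwhelming export and folding. Plenty of insoluble Fab would support this. Try 0.05 to 0.1 mM at 25 to 30 °C.

Also check the spent medium. Ammonium uptake acidifies it, so if the pH is below about 6.5, use 100 to 200 mM MOPS starting at pH 7.4. Assay it for Fab too, because changing medium can alter how much leaks from the periplasm, and you may be measuring the wrong fraction.

For the next plate, cross 0.05, 0.1 and 0.5 mM IPTG with induction at your usual time or after 16 to 24 h of feeding. Harvest 24 and 48 h later, with your old broth alongside in an ordinary plate. If nothing recovers the titre, add 2 to 5 g/L yeast extract at induction, provided the medium needn't stay defined.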